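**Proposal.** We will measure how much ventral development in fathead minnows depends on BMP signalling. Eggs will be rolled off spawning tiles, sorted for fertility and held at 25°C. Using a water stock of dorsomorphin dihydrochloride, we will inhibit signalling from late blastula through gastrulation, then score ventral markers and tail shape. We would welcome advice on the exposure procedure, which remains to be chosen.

**Review.** Your target cells come packaged, and the drug will start outside the package. Wherever that is so, poor penetration can be mistaken for a small biological effect. Biochemists meet something similar when acid extraction finds almost no peptide in a productive bacterial culture, probably because membrane vesicles keep the product out of reach.

Here the package is the chorion. If it holds back the inhibitor, you will see nearly normal tails and assign BMP too small a role.

In zebrafish, the advice is to dechorionate before adding this salt. At 10 μM it gives moderate dorsalization, reportedly much reduced if chorions stay on. That observation is unquantified and its mechanism untested, so minnows need their own pilot.

Divide one spawn into intact and dechorionated groups, each receiving 10 μM drug or water at late blastula. Try the zebrafish removal method on spare eggs first: 0.5 mg/mL pronase until the first chorions collapse, three washes, then agarose-coated dishes. Compare how often and how severely embryos are dorsalized. If removal strengthens the response while water controls develop normally, adopt it for every group.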